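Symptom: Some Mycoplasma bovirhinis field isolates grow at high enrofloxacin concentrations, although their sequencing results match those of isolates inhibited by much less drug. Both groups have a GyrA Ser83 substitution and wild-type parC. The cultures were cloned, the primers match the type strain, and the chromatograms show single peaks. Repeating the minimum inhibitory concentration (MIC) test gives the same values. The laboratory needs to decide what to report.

Suspect a substitution in parC′, a divergent homolog that type-strain primers miss while amplifying ordinary parC normally. Repeating that PCR will not help. Locate parC′ in an affected isolate's genome with tblastn, using ParC and genetic code 4. Design homolog-specific primers, then sequence gyrA, parC and parC′ separately in every isolate. Report predicted low susceptibility when the GyrA change accompanies a Ser80 change (Escherichia coli numbering) in either homolog. This link has not been functionally tested, so check that the revised calls agree with your MICs.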